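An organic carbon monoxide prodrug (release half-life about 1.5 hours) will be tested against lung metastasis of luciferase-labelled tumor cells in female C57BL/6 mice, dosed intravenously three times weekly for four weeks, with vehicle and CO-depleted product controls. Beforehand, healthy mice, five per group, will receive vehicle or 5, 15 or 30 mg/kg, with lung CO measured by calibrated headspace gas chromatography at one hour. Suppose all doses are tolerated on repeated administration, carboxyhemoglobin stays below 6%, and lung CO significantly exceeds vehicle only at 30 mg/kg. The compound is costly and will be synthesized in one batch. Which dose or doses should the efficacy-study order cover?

The order depends on whether the pilot gives grounds to exclude any dose. Toxicity does not, since all three are tolerated repeatedly and carboxyhemoglobin remains below 6%. Sampling time is also a minor concern. With a 1.5-hour half-life, roughly 37% of the CO has been released by one hour and release is continuing, so the measurement is a reasonable snapshot, although it does not describe cumulative exposure.

The harder question is whether a significant rise in lung CO is a prerequisite for efficacy. The assay measures total tissue CO, including an endogenous background and CO bound to hemoglobin in residual blood. With five mice per group, a real increment at 5 or 15 mg/kg could easily go undetected. Moreover, no threshold connects this measurement to suppression of metastasis. An intravenous prodrug could act on circulating tumor cells, endothelium or immune cells through high-affinity heme proteins without appreciably changing the content of a whole healthy lung. The pilot therefore confirms delivery at 30 mg/kg while leaving activity at lower doses open. Nor is the highest dose assured to work best, because CO signalling can plateau or change direction with exposure.

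Cost could still justify a single dose if the others added much material. For a 20 g mouse receiving twelve injections, the requirements are 1.2, 3.6 and 7.2 mg at the three levels. Equal groups at all three therefore need about two-thirds more prodrug than the top dose alone, and proportionally less extra once material for the CO-depleted control is counted. With only one synthesis, omitting them would leave a positive result without a dose response and a negative result without any test of lower exposure.

The order should cover 5, 15 and 30 mg/kg, with the depleted product matched to the highest dose and ordinary allowance for formulation losses. Whether the lower doses will work is unknown, but confidence is high that this pilot cannot rule them out.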